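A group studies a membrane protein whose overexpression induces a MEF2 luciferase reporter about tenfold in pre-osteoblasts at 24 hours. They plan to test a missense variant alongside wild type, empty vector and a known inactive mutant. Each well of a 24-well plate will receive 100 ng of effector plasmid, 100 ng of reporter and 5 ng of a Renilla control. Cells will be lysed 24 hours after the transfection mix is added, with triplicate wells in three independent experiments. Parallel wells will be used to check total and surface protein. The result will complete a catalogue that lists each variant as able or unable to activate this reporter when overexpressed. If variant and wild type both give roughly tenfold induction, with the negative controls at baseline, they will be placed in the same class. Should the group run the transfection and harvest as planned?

Equal induction after overexpression does not necessarily mean equal activity per molecule. With 100 ng of effector plasmid and 24 hours for luciferase to accumulate, the pathway may be near its ceiling, and a partly impaired variant could reach the same tenfold response as wild type. Would that put it in the wrong class? The catalogue records only whether a variant can activate this reporter when overexpressed, and a weakened protein that gives tenfold induction plainly can. A dose series or earlier harvest would help to rank potency, but neither would change that entry.

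A false positive would matter more. Loading cells with a membrane protein could stimulate signaling nonspecifically, and transfection itself can disturb a reporter. The inactive mutant and empty vector address these possibilities, and both are at baseline in the proposed outcome, with the protein measurements showing whether the mutant was expressed comparably. Differences in transfection efficiency are corrected by Renilla. For normalization alone to manufacture the result, the variant would have to suppress Renilla about tenfold, which would be obvious in the raw counts.

The opposite error would be to call a variant inactive because it had too little time to accumulate or reach the membrane. Wild type is already known to respond at 24 hours in these cells, and it is included in every experiment to confirm that the interval was sufficient. Total and surface measurements would help explain any failure, and the concern disappears altogether if the variant induces the reporter. Three independent experiments in triplicate should readily separate a tenfold response from baseline, even though they might miss a modest difference between two active proteins.

None of these concerns is likely to alter the classification, and extra doses or time points would spend effort on a question the catalogue does not ask. The group should transfect and harvest as planned. If the expected pattern appears, the variant can confidently be listed beside wild type as able to activate the reporter when overexpressed.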